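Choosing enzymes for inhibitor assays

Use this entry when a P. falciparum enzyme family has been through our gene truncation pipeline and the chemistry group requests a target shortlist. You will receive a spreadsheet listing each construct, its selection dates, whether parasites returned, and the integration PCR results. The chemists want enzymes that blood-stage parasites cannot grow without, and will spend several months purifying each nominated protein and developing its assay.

1. Mark genes without integrants as undetermined. Shortlisting them directly risks months on a dispensable enzyme, because construct and locus problems persist through repeated selections.
2. Estimate the chance that such a gene is essential as p / [p + (1 − p)f], assuming essential genes always fail. Here p is the family's essential fraction and f is the failure rate among dispensable genes. With p = 0.05 and f near one in six, about three quarters of nominations would be wrong. This f is poorly established, so check our records for known dispensable targets.
3. Remove candidates with verified, proliferating knockouts in the literature. Transposon scores and knockdowns can mislead, so neither settles a nomination.
4. Excise each remaining candidate's catalytic region with DiCre, which separates making the line from losing the gene. Verify by PCR and, where possible, protein loss. Compare growth with mock treatment for about four cycles.
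5. Nominate only enzymes whose loss halts asexual proliferation, preferably in independent clones. List untested genes as awaiting genetics, so nobody mistakes them for validated targets.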